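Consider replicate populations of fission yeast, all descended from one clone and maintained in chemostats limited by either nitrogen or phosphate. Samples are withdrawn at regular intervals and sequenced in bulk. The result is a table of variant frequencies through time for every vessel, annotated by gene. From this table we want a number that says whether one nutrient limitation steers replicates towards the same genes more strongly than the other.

Separate mutations detected once in a vessel from those detected repeatedly, and compare the treatments with and without the first kind. The reason follows from how the table fills up.

Each sample captures established lineages, along with passing variants and miscalls. Established mutations tend to reappear, whereas each sample brings fresh passing ones. Suppose two vessels have U lastingly mutated genes between them and share S. Their Jaccard similarity is S/U. Pooling all samples adds T further genes, each hit fleetingly in just one vessel, so

J = S/(U + T) = (S/U) × U/(U + T).

When T is half of U, a third of the similarity is lost. Treatments with identical S/U can thus differ through T alone. A frequency floor leaves the part of T that momentarily rises above it. Subtracting chance overlap, which is tiny for short lists among thousands of genes, cannot cancel the multiplying factor.

The procedure follows from this. Discard ancestral, synonymous and low-frequency calls, then count each mutation's detections per vessel. Group into genes afterwards, since two different passing mutations in a gene are no evidence of persistence. Form one gene set from all calls and another from mutations with two or more detections, regardless of fixation. The genes lost between these sets approximate each vessel's contribution to T, so check their number against nutrient, coverage and batch.

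Under both definitions, find the treatment difference in mean within-treatment J. Vessels are the independent units, so permute their labels to test it. Report both results, using the repeated detections for statements about lasting change. A difference that approaches zero, where the less similar treatment lost more genes, points to dilution. One that remains requires more than dilution.

Repeated detection is an imperfect guide. It needs a time series, misses real adaptation when samples are far apart, and retains hitchhikers and recurrent mapping errors. It also excludes arrivals in the last sample, so recalculate with the high-frequency ones included.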